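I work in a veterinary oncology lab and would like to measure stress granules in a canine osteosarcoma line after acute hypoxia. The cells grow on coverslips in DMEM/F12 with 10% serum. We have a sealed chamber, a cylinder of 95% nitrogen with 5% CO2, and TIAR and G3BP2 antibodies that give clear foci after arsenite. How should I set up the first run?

Change the medium before you gas the cells. DMEM/F12 carries about 0.5 mM sodium pyruvate, which can block hypoxic granule formation, so moving the dishes straight into the chamber could make a responsive line look negative.

About an hour ahead, rinse and feed with high-glucose DMEM containing glutamine and 10% serum but no sodium pyruvate. Handle normoxic dishes identically. Just before exposure, remove half the liquid, then flush for ten minutes to get below 1% oxygen. Allow two hours in total, reflushing halfway. Fix as soon as you open the chamber, since granules dissolve within 15–30 minutes in air.

Score cytoplasmic foci carrying both markers in at least 100 cells over about ten fields per condition, in triplicate. Report the percentage of positive cells and the granules per positive cell.

The pyruvate effect rests on limited glioblastoma evidence, so check it in your dog cells. Compare growth medium, pyruvate-free medium and pyruvate-free medium plus 1 mM pyruvate at both oxygen levels. Your arsenite result cannot tell you which medium permits a hypoxic response.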